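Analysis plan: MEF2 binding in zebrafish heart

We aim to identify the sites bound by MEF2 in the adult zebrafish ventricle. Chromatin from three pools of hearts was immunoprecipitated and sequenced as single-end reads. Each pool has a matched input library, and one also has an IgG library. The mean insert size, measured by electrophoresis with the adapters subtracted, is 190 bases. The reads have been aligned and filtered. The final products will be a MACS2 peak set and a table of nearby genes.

Each control will be tested before it is adopted, because supplying one can add weak peaks. MACS2 compares coverage with the larger of the genome-wide rate (reads × fragment length / effective genome size) and local rates. Local rates come from the control when one is supplied, and otherwise from the surrounding 10 kb of the ChIP. Where a sparse or uneven control understates the ChIP background, noise can become significant.

1. We will fix the fragment length with `--nomodel --extsize 190`, since a short automatic estimate can itself multiply the calls.
2. We will call each pool at `-q 0.05` with its input, with IgG where available, and without `-c`, changing nothing else. The same blacklist of artifact regions will be applied to every list.
3. We will compare counts and overlaps. A control that raises the count severalfold will be treated as suspect.
4. We will repeat the calls at `-q 0.01` and with low and high plausible effective genome sizes for zebrafish. Large swings will indicate many borderline calls.
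5. We will inspect shared peaks and those unique to each run separately, since strong shared sites can hide noise in overall quality scores. For each group, we will compare summit coverage with flanking ChIP coverage, and MEF2 motif frequency with that in random regions matched for length and GC content.
6. This inspection will decide the list. If a control mainly adds flat, motif-poor peaks, we will use the no-control calls, discarding sites with an obvious matching pileup in the control. If it mainly removes artifacts or adds convincing peaks, we will keep it. All pools will be treated alike.
7. Before annotation, we will confirm that established MEF2 targets remain, and we will report the counts from every run.

The evidence for this problem is narrow and comes from liver, so we will not presume that omitting the control is better in heart.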